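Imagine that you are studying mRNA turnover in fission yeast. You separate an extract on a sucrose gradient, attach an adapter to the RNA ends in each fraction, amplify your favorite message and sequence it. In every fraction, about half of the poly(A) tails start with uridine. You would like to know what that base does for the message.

First ask whether it is really that common. Every fraction went through ligation and PCR, a route that can show abundant starting uridine where other methods find hardly any. Analyze those reads ten ways, and any preparation bias is still there. So go back to the RNA and build a ribodepleted RNA-seq library without the anchored PCR. Gather a few dozen reads crossing from UTR into tail, and count how often uridine appears and where. If both agree with your amplicons, start thinking about function. Otherwise, report a possibly technical observation and leave the mechanism alone.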